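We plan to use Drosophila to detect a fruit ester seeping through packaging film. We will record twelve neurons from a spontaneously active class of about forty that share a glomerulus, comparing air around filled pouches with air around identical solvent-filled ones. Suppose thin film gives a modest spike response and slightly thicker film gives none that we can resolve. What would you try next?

Odor from the film itself would be most people's worry, but your matched pouches account for it. I would focus on your use of a dozen separate detectors when each animal offers a whole array wired to one spot. A trace input moves each detector less than it wanders on its own, whereas across an array much of the wandering cancels.

The thicker film might pass enough ester to add one spike per neuron. Your average could miss that, and you would pass a leaking pouch as tight.

Try two-photon imaging of GCaMP6f in those neurons' terminals. Failure to resolve spikes doesn't mean that imaging will fail, probably because combining dozens of axons can outweigh optical noise. Support for this is still thin, but the response to your thinner film makes a small signal plausible. In six to eight flies, draw one region around the labeled glomerulus and average repeated samples per fly. True leakage should exceed the solvent pouches and increase with ester loading.

If you later expose flies to a treatment meant to sharpen their receptors, check spike dose-response curves too, since brighter terminals need not mean more firing.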